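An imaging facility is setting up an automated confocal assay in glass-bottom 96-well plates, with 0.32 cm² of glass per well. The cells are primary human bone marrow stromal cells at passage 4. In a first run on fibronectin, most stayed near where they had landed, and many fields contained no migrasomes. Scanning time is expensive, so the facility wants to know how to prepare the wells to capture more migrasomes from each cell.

These cells hardly travel, yet their coating was picked to support crawling.

**Question 1. Must the cells move more to yield more migrasomes?**

No. Migrasomes grow on retraction fibres, and a stromal cell can draw out those fibres simply by pulling back an edge while its body stays put. The best surface for migration therefore need not give the highest yield. On fibronectin, expect only about a third of cells to carry migrasomes, and do not count on a heavier coat to make more cells form fibres.

**Question 2. How should the plate be prepared and scanned?**

The main change is to coat with poly-L-lysine at 5 µg/cm². It tends to give more migrasomes per cell than fibronectin, laminins or collagen IV, probably because it holds fibres more firmly. The concentration in µg/mL is 5 × wetted area in cm² ÷ volume in mL, so covering 0.32 cm² with 0.05 mL takes 32 µg/mL.

Seed in low-glucose DMEM with 10% fetal calf serum, thinly enough that networks do not touch. Fix with paraformaldehyde at about 24 hours, since waiting risks losing migrasomes to detachment, and stain with fluorescent wheat germ agglutinin. Set the scan to include a margin all around each cell. Count both small triangular and large round migrasomes on fibres, junctions and tips, and tally detached ones separately. The stain labels membranes generally, so confirm some with TSPAN4.

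**Question 3. How can the facility tell whether the change helped?**

The evidence for this ranking is limited, so it should run both poly-L-lysine and fibronectin at 5 µg/cm² in three independent experiments. In each replicate, it should score over 150 cells for the fractions with fibres and with migrasomes, and over 50 for migrasomes per cell. The coating with the consistently higher median count is the one to adopt.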